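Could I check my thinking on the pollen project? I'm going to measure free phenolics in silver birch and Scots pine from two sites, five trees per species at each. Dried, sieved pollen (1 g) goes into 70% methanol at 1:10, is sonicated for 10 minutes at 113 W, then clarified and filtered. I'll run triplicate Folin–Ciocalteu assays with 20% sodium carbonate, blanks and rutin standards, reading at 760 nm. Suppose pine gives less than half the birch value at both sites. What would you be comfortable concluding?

Methanol extraction with brief sonication is usually applied to ground plant tissue, and it relies on solvent reaching the phenolics. Pollen has a tough wall, and pine grains have air sacs that encourage floating, so pine might extract less completely. To erase your difference, however, its recovery would have to be less than half that of birch. That seems unlikely for free phenolics: 70% methanol wets pollen well and disrupts membranes, and small soluble compounds can leave the coat and interior without the grain breaking. Wall-bound phenolics will stay behind, but you aren't setting out to measure those.

Folin reagent also responds to ascorbate, some amino acids and other reductants. However, your solvent leaves most protein behind and sugars react weakly, so interference is more likely to shift the ratio than to create a gap this large.

I'd be comfortable concluding that, at both sites, birch pollen has substantially more extractable free phenolics than pine, with over twice the Folin response in rutin equivalents per gram of dry pollen. Keep those units, since different phenolics give different colour yields. Re-extracting a few pellets would firm up the exact ratio, but I would expect the ranking to hold.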